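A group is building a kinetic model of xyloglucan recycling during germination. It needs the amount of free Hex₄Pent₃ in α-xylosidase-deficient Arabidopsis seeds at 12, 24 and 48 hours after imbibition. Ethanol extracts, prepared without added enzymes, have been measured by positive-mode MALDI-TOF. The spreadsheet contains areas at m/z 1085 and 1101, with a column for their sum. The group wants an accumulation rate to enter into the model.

The rate is only meaningful if the signal belongs to one compound, so begin with how each peak forms.

A sugar of neutral mass 1062.348 appears at 1085.338 with sodium and 1101.312 with potassium. After gaining oxygen, it appears with sodium at 1101.333. Therefore:

Area at 1101 = unmodified potassium signal + oxidized sodium signal.

Separating these terms takes a resolving power of 1101/0.021, or over 50,000, which routine MALDI-TOF lacks. Oxidation can be substantial in these seeds, so the slope of the summed column could largely describe a different product.

Removing the metal removes the ambiguity. Deprotonated sugar has one mass whichever salts were present, while added oxygen stays attached. This leads to the procedure.

1. Adjust enzyme-free extracts to 70% ethanol, centrifuge, dry the supernatant and redissolve it in water. Process unmodified standard alongside to reveal oxidation during handling.
2. Run size-exclusion LC in 50 mM ammonium formate with 0.1% formic acid, using high-resolution negative electrospray.
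3. Extract 1061.341 and 1077.336. Search other expected sugars and their partners 15.995 Da higher too, including 1223.394 and 1239.389.
4. Fragment 1077. A normal 4-substituted reducing-end hexose loses 120 Da, so one carrying extra oxygen in the departing piece loses 136 Da, giving 941. Without usable fragments, keep the assignment tentative.
5. Integrate the forms separately against a reference. Use sucrose only if it is stable, which is doubtful across germination, or else add an internal standard.
6. Calibrate the unmodified form with its standard, convert to amount per seed, and calculate each interval's net rate as the change in amount divided by elapsed time.

Keep any oxidized form as a separate relative series unless it has its own standard, because it may ionize better. Its origin and role are unknown, so a conversion step in the model would be a hypothesis.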